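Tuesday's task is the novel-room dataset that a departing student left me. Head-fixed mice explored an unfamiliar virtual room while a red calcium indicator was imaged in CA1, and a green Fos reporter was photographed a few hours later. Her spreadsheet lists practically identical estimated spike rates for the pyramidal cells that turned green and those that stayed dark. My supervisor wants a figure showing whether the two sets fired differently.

I must calibrate green against dark cells before plotting anything, imaging our red indicator during counted current-clamp spikes and bursts. Green-over-dark integrated ΔF/F per spike gives g. Given near-linear responses, relative firing is green-over-dark integrated ΔF/F per second, divided by g.

My reason is that induced CA1 cells in slices brighten less per action potential, although their time courses and intrinsic electrical behaviour look normal. Common inference settings probably lose their spikes, so her tie suggests that green cells fired more or with different patterning. Support is slim and comes from one reporter line, so ours needs testing.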